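Reference databases let ecologists assign seawater RNA to plankton species and predict how each feeds. Changing database can erase an apparent seasonal switch, probably because gaps in a reference resemble silent genes. Resampling the reads never reveals this.

Mortality curves let biologists divide a drug's benefit into lower baseline risk and slower aging. A highly significant split can change in another cohort, probably because the fitted parameters trade off while husbandry shifts death times. Both fields calculate uncertainty with an influential choice frozen.

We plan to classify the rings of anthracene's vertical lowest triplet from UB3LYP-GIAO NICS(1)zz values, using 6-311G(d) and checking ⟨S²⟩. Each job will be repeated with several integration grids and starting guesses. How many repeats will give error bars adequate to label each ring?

No number will, because every repeat keeps the functional, just as resampling keeps the database or cohort. For unknown reasons, UB3LYP overstates small-acene triplet antiaromaticity by about 10–30 ppm against CASSCF, even with ⟨S²⟩ near 2. The nonaromatic outer rings would look reproducibly antiaromatic. Spend the time on changing method.

1. Run state-optimized CASSCF-GIAO at the ground-state geometry, with all fourteen π electrons in fourteen orbitals.
2. Using only the orbital contribution, call rings within a few ppm of zero nonaromatic.
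3. If CASSCF is unaffordable, add UHF-GIAO, which usually errs oppositely, at the same geometry and basis.
4. Accept labels on which the pair agrees. Where modest values straddle zero, report both and write "probably nonaromatic".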